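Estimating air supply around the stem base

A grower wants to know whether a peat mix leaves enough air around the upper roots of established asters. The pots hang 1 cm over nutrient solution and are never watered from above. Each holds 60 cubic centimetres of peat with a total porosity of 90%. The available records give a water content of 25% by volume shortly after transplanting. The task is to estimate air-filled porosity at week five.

The usual calculation subtracts the recorded water content from total porosity, giving 65% air. Its flaw is the assumption that the peat stays dry once roots reach the solution. Even three roots lying together can form capillary channels that sustain more than 70% water, which would leave under 20% air.

Begin by confirming the gap and pot height and viewing the roots undisturbed, as raising a pot can make them cling. Sort the pots into those without roots in the liquid, those with separate roots, and those with an unbroken wet bundle. At week five, oven-dry samples from each group. Percent water equals 100 × grams lost / 60, and subtracting this from 90 gives percent air. Present each result alongside the share of pots in that group.

The 70% guide has a narrow basis and needs confirming in asters. Separating a few bundles and watching for drying against intact controls tests the cause. If wetter pots carry lighter plants, poor aeration is plausible, but peat compaction remains another explanation.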